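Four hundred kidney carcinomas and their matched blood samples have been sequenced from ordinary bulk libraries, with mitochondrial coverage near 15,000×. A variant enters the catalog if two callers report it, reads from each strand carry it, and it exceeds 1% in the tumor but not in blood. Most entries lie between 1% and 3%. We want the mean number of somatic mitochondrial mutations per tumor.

An observed mutant fraction is approximately h + e + s, where h is true heteroplasmy, e is systematic error and s is sampling noise. Depth shrinks only s. The term e can affect both callers and both strands, and can cross 1% in the tumor alone. Simple counting may therefore overestimate the burden.

Substitution types can expose this. Take calls above 5% as a reference, excluding positions 513–525 and 3105–3109, and let r be their T>G share. Suppose a lower bin contains a fraction f of artifacts, whose T>G share is a. If real mutations keep the same spectrum, the bin's T>G share is

p = (1 − f)r + fa.

For an excess of T>G, since a cannot exceed 1,

f = (p − r)/(a − r) ≥ (p − r)/(1 − r).

Evaluate this at 1–2%, 2–3% and 3–5%. Because it is only a lower bound, also compare full spectra by strand and trinucleotide context, separating the control region. Count above 5% unless every added bin matches the reference, and leave abnormal bins unresolved. That default has limited empirical support and sacrifices real mutations, which error-corrected libraries could confirm.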